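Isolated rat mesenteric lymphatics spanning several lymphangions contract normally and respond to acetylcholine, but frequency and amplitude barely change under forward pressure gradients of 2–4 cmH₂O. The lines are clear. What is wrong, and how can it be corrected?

The likeliest problem is insufficient shear to release much nitric oxide (NO), because narrow pipettes and a long, multivalved segment limit flow even with clear lines. The acetylcholine response argues against endothelial damage.

Shorten the segment to two valves or, if you need the length, pilot 1 mM L-arginine, the NO precursor, in the luminal saline. Report supplemented responses as enhanced. Arginine competes with L-NAME, so test blockade in separate, unsupplemented short segments.

If neither helps, measure the outflow, and confirm that the valves open away from the inlet. If flow is low, use wider, resistance-matched pipettes. Roughly 1 µL/min gives 1 dyn/cm² in a 100 µm lumen.

If flow is adequate, rising transmural pressure may be masking inhibition. Raise the inlet and lower the outlet equally around 5 cmH₂O, testing gradients up to 6 or 8 cmH₂O for five minutes each.

Should that fail, use thoracic duct as a positive control, since it is more flow-sensitive than mesenteric vessels.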